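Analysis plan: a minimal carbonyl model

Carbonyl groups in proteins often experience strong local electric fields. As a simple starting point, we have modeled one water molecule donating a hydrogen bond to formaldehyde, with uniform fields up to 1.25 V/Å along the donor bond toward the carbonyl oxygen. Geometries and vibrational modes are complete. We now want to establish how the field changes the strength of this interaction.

Our endpoint will be D(F) = E_water(F) + E_formaldehyde(F) − E_complex(F), since the contact distance can conceal tighter binding. Both free molecules must be relaxed in the matching field, dipoles aligned, or their individual stabilization will inflate D. A falling donor O–H frequency will corroborate a rising D but never overrule it. The two tend to agree above approximately 0.5 V/Å, whereas around that field the frequency can drop without any gain in binding. Few dimers underpin that figure, so we will plot shift against D to find ours.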